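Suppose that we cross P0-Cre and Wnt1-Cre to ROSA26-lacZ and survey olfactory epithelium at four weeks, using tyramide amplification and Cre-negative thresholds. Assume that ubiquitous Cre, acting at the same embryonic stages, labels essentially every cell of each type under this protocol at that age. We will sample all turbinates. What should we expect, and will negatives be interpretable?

**Best answer.** Experiments with a common readout can agree simply because it hides the same things from both. CAG-CAT-EGFP, for instance, can miss receptor neurons with either driver while showing their neighbours. Labs report mixed outcomes, which is why a local check matters.

Such false agreement needs a reporter that fails to recombine at the relevant stage or to show up in the relevant cells. Your ubiquitous control is that check, and excludes both.

With P0-Cre, expect scattered patches that include some OMP-positive neurons, though Wnt1-Cre need not match exactly. Go ahead, read unlabelled cells as lacking effective Cre activity in their history, and report fractions by animal and cell type.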